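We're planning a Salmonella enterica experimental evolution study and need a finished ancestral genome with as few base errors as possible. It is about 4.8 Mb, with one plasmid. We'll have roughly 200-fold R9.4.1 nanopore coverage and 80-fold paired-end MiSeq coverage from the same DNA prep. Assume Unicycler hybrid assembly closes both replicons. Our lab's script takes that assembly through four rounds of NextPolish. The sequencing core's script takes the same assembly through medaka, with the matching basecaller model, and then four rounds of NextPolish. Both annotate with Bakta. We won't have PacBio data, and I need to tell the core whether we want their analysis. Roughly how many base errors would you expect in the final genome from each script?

Unicycler's hybrid mode builds its sequence mainly from the MiSeq reads and uses the nanopore reads to bridge the graph. At 80-fold coverage, your unique sequence should therefore be almost perfect before polishing. The weak spots are repeats, especially the seven rRNA operons, insertion sequences and related prophage segments. Slightly different copies can collapse into one consensus that gets pasted into each location, so a closed chromosome can still carry clusters of wrong bases.

NextPolish, which I assume both scripts run with short reads, has limited power there. Reads carrying a copy's true variant may align better elsewhere or be outvoted by reads from other copies. Four rounds can work inward from unique flanks, but are unlikely to resolve the middle of a five-kilobase operon.

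Medaka uses reads that span those repeats and anchor on either side, so it can restore each copy's own sequence. The obvious worry is that R9.4.1 data will also introduce homopolymer and methylation-related errors, perhaps hundreds, into sequence that was already right. That would matter if medaka came last. Here, most will be isolated errors in uniquely mappable sequence, which NextPolish repairs well. A few may survive within repeats, but probably fewer than medaka removes.

A model mismatch is already excluded, 200-fold depth is ample, and the shared DNA prep makes real differences between the read sets unlikely. Bakta doesn't alter bases.

I would expect roughly five to ten errors from the core's script and several dozen from yours, possibly over a hundred, so tell the core you want their analysis. I'm fairly confident of that ranking, though either count could be off severalfold depending on your strain's repeats. As one check, run your script too and inspect the sites where the assemblies disagree, trusting spanning nanopore reads for substitutions within repeats and uniquely mapped MiSeq reads for homopolymer lengths.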